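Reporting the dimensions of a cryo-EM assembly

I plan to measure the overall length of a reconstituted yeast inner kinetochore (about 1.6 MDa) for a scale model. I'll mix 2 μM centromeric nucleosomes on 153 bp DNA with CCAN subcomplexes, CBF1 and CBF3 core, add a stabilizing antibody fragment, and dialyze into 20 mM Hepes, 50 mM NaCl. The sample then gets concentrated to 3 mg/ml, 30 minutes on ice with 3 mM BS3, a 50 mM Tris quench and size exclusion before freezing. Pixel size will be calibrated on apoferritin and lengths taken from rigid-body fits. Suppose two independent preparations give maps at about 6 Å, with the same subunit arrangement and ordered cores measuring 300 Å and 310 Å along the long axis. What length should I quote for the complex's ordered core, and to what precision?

My first question is whether BS3 could have changed the length. It links lysines that are already close, through a spacer of about 11 Å, and here it acts briefly on an assembled complex. It could favour one position of a flexible arm, and both preparations would share that bias. But changing the overall size meaningfully would take a domain movement of tens of ångströms. With many protein and DNA contacts holding the core together, and subunits fitting as rigid bodies into 6 Å maps, I think that is unlikely.

Next I consider the measurement itself. Apoferritin calibration should leave a scale error of roughly 1% or less, or about 3 Å. Fitted domains can be placed more precisely than the nominal resolution, but choosing the outermost ordered residues can easily shift the length by several ångströms. A 10 Å difference, about 3%, is therefore unremarkable, provided I use the same endpoints in both models.

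I would quote about 305 Å with a practical uncertainty of roughly 10 Å, or simply 30 to 31 nm, and build the model to that. I would label it as the ordered core of the cross-linked reconstituted complex, excluding disordered extensions and the antibody fragment.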